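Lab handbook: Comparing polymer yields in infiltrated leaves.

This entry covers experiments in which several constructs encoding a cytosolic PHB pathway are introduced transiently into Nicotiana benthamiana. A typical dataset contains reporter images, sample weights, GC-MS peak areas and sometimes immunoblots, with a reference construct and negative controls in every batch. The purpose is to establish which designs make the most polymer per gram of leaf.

These data arise from two processes running at different speeds. Expression crests within three to five days and then declines, while polymer collects gradually. Samples taken at the crest can therefore be blank regardless of construct quality.

1. Start about ten biological replicates per construct on day 0, using equal parts of density-matched pathway and P19 strains. Label the treated areas, since they will be dosed twice.
2. Reapply the same mixtures, freshly cultured, on day 5. Include the negative controls so that handling is equal.
3. Leave the tissue until day 13, then log damage and freeze weighed portions of about 100 mg. This wait allows PHB to become measurable, so do not trim it over presumed toxicity.
4. Require the reference to surpass the controls and the quantification limit, because values below that limit cannot be ordered reliably.
5. Rank by polymer even where blots are negative, as PHB outlasts its enzymes.
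6. Validate any faster routine with a time course. The earliest usable day and the need for redosing remain uncertain.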